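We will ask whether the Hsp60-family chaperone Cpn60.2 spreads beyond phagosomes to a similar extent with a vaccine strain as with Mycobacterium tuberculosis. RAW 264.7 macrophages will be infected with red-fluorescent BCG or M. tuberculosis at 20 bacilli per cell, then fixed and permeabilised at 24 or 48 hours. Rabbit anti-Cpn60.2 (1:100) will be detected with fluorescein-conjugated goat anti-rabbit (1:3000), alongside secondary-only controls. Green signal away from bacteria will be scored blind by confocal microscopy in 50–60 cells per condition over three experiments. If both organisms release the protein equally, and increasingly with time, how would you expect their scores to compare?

Green signal away from bacilli should track released Cpn60.2. Macrophages also contain mitochondrial Hsp60, which a rabbit antibody might recognise, and secondary-only controls would not reveal that. However, both infections use the same cell line, antibody and staining, so any host signal should add a similar baseline to each. It could inflate the absolute scores, but would separate the strains only if they altered host Hsp60 differently, which nothing here suggests. The protein is essentially identical in the two organisms, so detection should also match.

I would expect similar scores for BCG and M. tuberculosis at each time point, within sampling scatter, with both higher at 48 hours than at 24.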